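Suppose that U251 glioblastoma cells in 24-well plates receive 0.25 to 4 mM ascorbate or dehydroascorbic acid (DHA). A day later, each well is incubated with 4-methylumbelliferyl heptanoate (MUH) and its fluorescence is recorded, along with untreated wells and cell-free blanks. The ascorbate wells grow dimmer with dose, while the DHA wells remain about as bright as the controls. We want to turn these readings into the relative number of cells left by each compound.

Blank-corrected fluorescence is proportional to N × a, where N is cell number and a is esterase activity per cell. Dividing by the untreated value gives

F/F₀ = (N/N₀) × (a/a₀).

Fluorescence therefore measures relative cell number only when a = a₀. Half as many cells with twice the activity would look untouched. Because a/a₀ can depend on the compound, agreement between assays for ascorbate establishes nothing about DHA, and replication cannot separate the two factors.

The flat curve thus needs a measurement independent of esterases. Immediately after reading MUH, wash the same wells, fix with cold 10% trichloroacetic acid, and stain protein with sulforhodamine B (SRB). Rinse, dissolve the dye in 10 mM Tris base, and read 520 nm minus 620 nm. Calculate 100 × (treated − blank) / (untreated − blank) for both assays, count parallel wells, and include a separate 48-hour plate.

In glioblastoma cells, DHA can lower SRB by up to half with MUH nearly unchanged, although the evidence is limited and increased activity per cell remains an untested explanation. If counts also fall, conclude that DHA is active, though weaker than ascorbate.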